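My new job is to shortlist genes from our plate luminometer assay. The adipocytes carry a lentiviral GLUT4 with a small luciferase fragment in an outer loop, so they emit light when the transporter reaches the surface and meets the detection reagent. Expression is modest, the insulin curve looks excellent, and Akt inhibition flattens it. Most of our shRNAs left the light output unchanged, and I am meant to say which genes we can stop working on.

I cannot discard any yet. Light reports only the added GLUT4, which might ignore depletion that disrupts the native protein, however good its drug response. This construct needs its own test. I will silence roughly ten established regulators comparably in reporter and parental cells, reading luminescence and endogenous surface GLUT4 staining respectively, plus surface transferrin receptor in both. After dividing by non-targeting controls, I will fit reporter against parental responses. I want slopes near one and scatter matching replicate noise. A flat slope for GLUT4 alone implicates the reporter. Negatives that matter get repeated in parental cells.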